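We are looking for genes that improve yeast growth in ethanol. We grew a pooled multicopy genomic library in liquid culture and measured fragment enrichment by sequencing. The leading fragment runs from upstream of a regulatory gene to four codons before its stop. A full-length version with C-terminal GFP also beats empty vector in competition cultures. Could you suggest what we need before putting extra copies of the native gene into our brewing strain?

You first need evidence that the native protein helps, because neither winner encodes it. The enriched fragment lacks the stop codon and reads into the backbone, while the second construct ends in GFP. Two different changes to a terminus can give the same advantage even when extra normal protein gives none.

1. Recover the enriched plasmid and sequence across both cloning boundaries, since genome alignments leave out the vector bases. Translate to the first in-frame stop to establish what replaces the missing residues.
2. Build the decisive construct, which is the entire untagged gene with its native promoter and 3′ UTR in the same backbone.
3. Compete this construct, the library clone, the GFP fusion and empty vector against a common reference, using one batch of ethanol medium.
4. If the untagged gene gives a similar advantage, proceed with extra native copies.
5. Otherwise, remake the precise library allele and compare it with the fusion, matching promoters and UTRs. If both help, pursue the altered terminus. If the remade allele fails, reexamine the rest of the fragment and its missing regulatory DNA.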